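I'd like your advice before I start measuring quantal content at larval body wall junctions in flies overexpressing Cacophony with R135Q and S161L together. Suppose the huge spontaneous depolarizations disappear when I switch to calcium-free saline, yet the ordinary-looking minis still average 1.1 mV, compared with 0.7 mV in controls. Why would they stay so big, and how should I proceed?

Minis in this genotype can stay enlarged without external calcium, and the reason is unsettled. They may contain several vesicles, or be larger quanta from oversized vesicles or receptor-rich sites. In the first case, dividing by their mean undercounts release. A reasonable, unproven way forward is to stimulate both genotypes in 0.14 mM calcium, or 0.1 mM if necessary, so that failures predominate. Measure the first peak above the failures. If it matches your large minis, keep the usual ratio. If it is normal and below their mean, try it as quantal size.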